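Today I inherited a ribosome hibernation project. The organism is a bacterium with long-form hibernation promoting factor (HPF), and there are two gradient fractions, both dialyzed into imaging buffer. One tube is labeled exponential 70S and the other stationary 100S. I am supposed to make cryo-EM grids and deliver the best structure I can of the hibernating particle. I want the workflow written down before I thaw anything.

My instinct is to look for dimers only in the 100S tube, but the labels describe how things sedimented earlier. Long HPF is a stable dimer, so a ribosome can travel at 70S with one HPF binding domain free. That domain probably picks up a vacant ribosome after collection. The exponential sample could then be full of real dimers, and ignoring it could waste a sizable part of my data.

1. I will screen both dialyzed samples, planning for singles and pairs in each. They may even look alike.
2. I will not use the wild-type 70S tube as a blank. Any dimer-free control must come from cells missing HPF or its C-terminal dimerization domain.
3. I will tally dimers (D) and monomers (M) manually on some images from each. The proportion of ribosomes in dimers is 2D/(2D+M), which need not match the proportion in living cells.
4. I will use those annotations to test the picking software. The sparse middle of a dimer leads to off-center picks, and 2D and 3D classification may leave monomers behind. If so, I will pick by hand.
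5. I will look for a recurring 30S–30S interface to exclude accidental neighbors, allowing rotations of tens of degrees.
6. I will classify the dimers from both tubes in one job, retaining their labels, and pool them if the classes draw on both.
7. I will refine one ribosome or subunit inside a soft mask, because motion blurs the complete pair.

This expectation rests on a single species and preparation method, and nobody has pinned down when the pairing happens. If the 70S grids show dimers, I can test that sample for HPF by mass spectrometry and repeat the gradient, where a 100S peak would show that they predate freezing. I would not carry this reasoning over to E. coli, which uses ribosome modulation factor and short HPF.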